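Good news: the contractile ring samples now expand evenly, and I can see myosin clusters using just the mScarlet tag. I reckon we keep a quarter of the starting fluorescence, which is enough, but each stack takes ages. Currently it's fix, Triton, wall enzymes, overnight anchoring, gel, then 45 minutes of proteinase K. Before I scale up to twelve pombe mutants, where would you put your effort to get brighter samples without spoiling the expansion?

I'd start with the Triton, testing these separately:

1. Omit Triton before wall digestion, since it costs signal and may expose mScarlet to proteases in the wall enzymes. Keep it in the proteinase K buffer.
2. Add 0.05% fresh glutathione during gelation to scavenge radicals. More softens the gel.
3. Try half and a quarter of the proteinase K, keeping the 45 minutes. Wash the wall enzymes out before anchoring, but don't inhibit them with PMSF. Their proteases appear to help homogenize cells when proteinase K is minimal, so blocking them can spoil expansion.
4. Shorten fixation to about ten minutes, which may allow gentler digestion.

Keep the brightest condition in which cell width and ring diameter still scale with the gel, then check it on your thickest-walled mutant. If gains are small, add an mScarlet-binding nanobody carrying Alexa Fluor 568 before anchoring. Restricting stacks to the ring will save time immediately.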